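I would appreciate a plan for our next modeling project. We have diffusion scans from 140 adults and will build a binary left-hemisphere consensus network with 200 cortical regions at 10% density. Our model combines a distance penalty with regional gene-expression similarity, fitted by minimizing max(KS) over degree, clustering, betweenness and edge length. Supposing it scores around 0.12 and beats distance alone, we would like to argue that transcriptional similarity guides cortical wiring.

What stands out is that gene expression varies smoothly across cortex, while your only test compares distributions. Smoothed random features can score as well on max(KS) as biological ones. Human cortical models can also score within the range between people while misplacing hubs and missing over nine in ten long edges within a hemisphere.

KS distances ignore which region holds which value. In a binary consensus hemisphere, the score also rises faster when short edges are rewired, because they shift the clustering distribution that sets the maximum. Yet rewiring long edges does more damage to the regional pattern of degree. Your argument therefore rests mainly on steps 2 to 4.

1. Generate 100 binary networks from each fitted model, using your 200 regions and exact edge count, and compute max(KS) for each.
2. Calculate the Spearman correlation between generated and consensus degrees across regions. This tests hub placement.
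3. Bin edges at below 30, 30–90 and above 90 mm. In each bin, divide shared edges by real edges for recovery, and divide generated edges absent from the data by all generated edges for false discoveries. Include the short bin, since realistic clustering and lengths do not certify those edges either.
4. Make 20 random maps, smooth them by five rounds of neighbor averaging, and substitute their regional similarity for expression similarity. Fit and evaluate this baseline and the distance-only model exactly as you do the gene model.
5. Compute max(KS), degree correlation and Jaccard overlap between pairs of your adults, with the same regions at 10% density. Jaccard overlap is shared edges divided by edges present in either network. Compare each model with these ranges.

These steps reveal misplacement without correcting it. Describe a score of 0.12 as distributional agreement, and argue for a transcriptional contribution only if the gene model places hubs and edges better than both baselines and approaches the agreement between your participants.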